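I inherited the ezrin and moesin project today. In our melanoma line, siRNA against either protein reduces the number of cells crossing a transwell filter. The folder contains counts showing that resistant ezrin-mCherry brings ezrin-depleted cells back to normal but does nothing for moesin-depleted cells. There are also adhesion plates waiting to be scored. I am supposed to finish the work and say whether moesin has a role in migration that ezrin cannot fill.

A rescue measures the ability of the exact molecule expressed, and mine has mCherry attached. The tag could reduce activity or obstruct a partner, leaving enough function for ezrin's job but too little for moesin's. Even perfect self-rescue on the same filters cannot exclude that.

So I need resistant, untagged ezrin and moesin, in vectors that make the fluorescent marker separately. Each knockdown gets empty vector, untagged ezrin, untagged moesin or the old fusion. I'll blot with an ezrin antibody so that I don't confuse dose with a tag effect, then compare every count with both the unrescued knockdown and control siRNA.

If untagged ezrin restores migration after moesin loss, it can substitute at that level, and the apparent answer reverses. If it is well expressed and rescues its own knockdown, yet fails where moesin succeeds, I have evidence for a moesin-specific role. Adhesion gets its own verdict.

The evidence for tags misleading in this way is narrow, and both forms may well agree. Running them together will tell me.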